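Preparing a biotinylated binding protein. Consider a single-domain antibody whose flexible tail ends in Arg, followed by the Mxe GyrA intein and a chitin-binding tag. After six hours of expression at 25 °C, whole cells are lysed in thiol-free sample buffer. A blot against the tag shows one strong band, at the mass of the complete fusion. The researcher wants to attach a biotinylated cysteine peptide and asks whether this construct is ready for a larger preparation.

Junction residues are conventionally taken from cleavage tables, a practice that can fail when easy cleavage also means hydrolysis during growth. Arg, Lys and Gln can forfeit close to half the fusion that way. Starting with Gly often avoids this, though reports are mixed and each construct should be checked.

Here the blot supplies that check. Cleavage in the cell would leave a smaller, tagged intein band, and whole-cell lysate would retain it. Only complete fusion is present, so the conventional Arg junction is sound and recloning is unnecessary.

Scale up under the same growth conditions and load the lysate onto chitin without thiols. Incubate the resin at room temperature for at least 12 hours with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Inspect the beads for remaining fusion, and confirm that the eluted protein is 124 Da heavier than its acid form. Ligate a small portion, with concentrations as close to 1 mM as practical, and test antigen binding before committing the rest.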